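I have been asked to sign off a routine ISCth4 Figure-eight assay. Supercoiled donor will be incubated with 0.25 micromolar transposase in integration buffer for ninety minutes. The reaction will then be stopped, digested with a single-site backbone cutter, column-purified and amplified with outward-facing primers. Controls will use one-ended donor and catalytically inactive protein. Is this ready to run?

The controls guard against false bands, but I should also ask what state the substrate is in at the moment the enzyme acts. A state that suits one part of a pathway can block another, and correcting it during the workup comes too late to create any product.

In this schedule the donor stays supercoiled for the entire incubation. The digest only changes what the polymerase sees. I would expect the test lane to look like the negative controls, and we would wrongly blame the protein preparation.

ISCth4's liking for supercoiled DNA applies to its integration target. For detectable end joining it needs the donor linearized, possibly because supercoils interfere with bending, though that remains a guess.

So the protocol needs one change before I approve it. The backbone digest moves to the start, followed by cleanup and a gel to confirm complete cutting, and then the transposase is added. Both controls will use linear DNA as well. One tube with an equal amount of supercoiled donor can follow the original order, purely as a comparison.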